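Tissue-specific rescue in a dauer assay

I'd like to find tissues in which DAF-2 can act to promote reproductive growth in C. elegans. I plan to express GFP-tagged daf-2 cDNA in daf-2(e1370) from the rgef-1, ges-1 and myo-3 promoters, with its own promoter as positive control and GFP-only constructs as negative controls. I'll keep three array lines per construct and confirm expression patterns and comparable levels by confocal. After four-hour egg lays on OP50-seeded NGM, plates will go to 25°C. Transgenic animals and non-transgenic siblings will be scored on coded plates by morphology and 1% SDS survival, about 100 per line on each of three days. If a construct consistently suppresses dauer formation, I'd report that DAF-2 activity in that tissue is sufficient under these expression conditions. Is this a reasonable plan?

The first thing to line up is the temperature shift against the dauer decision. After a four-hour lay, the eggs are still several hours from hatching, and a plate warms in roughly an hour. The decision begins in late L1, around a day after laying, so every larva reaches it at 25°C. There, e1370 should give nearly all dauers. That is a ceiling, but we are looking for a fall from it, so we have the whole range available.

Could food run out and push rescued animals into dauer? A few hundred larvae should not exhaust an ordinary lawn before they commit, and heavy consumption comes later, with adults and their progeny. Rescued animals reach adulthood in roughly two days, while mutant dauers become SDS resistant by roughly three, when any offspring are still easily distinguished by size. Sick or partly arrested larvae could die in SDS and mimic rescue, but scoring morphology as well separates them from reproductive animals.

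Next we consider dose. Arrays carry perhaps tens to hundreds of copies, so the receptor may exceed its natural level, and slight promoter leak could matter. Confocal checks cannot exclude trace expression, but these are well-characterised promoters, three independent lines guard against an odd array, and the claim is limited to these expression conditions. Mosaic loss would mostly weaken rescue rather than create it. The native promoter shows whether the tagged cDNA works, while GFP-only lines cover effects of the promoters and markers.

Finally, DAF-2 in one tissue may act through signals sent to the rest of the animal. That still counts as sufficiency. The other tissues retain a little mutant receptor activity, but so do the non-transgenic siblings, which also share the same food and pheromone. We are not claiming that a tissue is necessary, or that failed rescue excludes it.

I'm fairly confident that the risk of a misleading result is small for the claim as worded, so I would go ahead as planned.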